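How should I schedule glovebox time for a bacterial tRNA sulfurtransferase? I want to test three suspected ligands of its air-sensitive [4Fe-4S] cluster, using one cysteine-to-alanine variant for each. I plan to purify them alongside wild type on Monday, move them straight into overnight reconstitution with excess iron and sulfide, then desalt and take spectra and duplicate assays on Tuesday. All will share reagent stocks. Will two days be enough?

Best answer: Most people would worry about batch variation, but parallel preparation with shared stocks largely handles that.

What affects your booking is that you expect small modifications to give all-or-none answers, and look only after a step that favours recovery. Things described as disabled often go on working. The Y512A chloride channel mutant, for example, is used because its slow gate supposedly stays open, yet that gate closes often enough to distort measurements of the other one.

Each of your variants would keep two ligands, which might suffice when iron and sulfide are plentiful. Tuesday could bring four similar spectra and differences too small for duplicates, leading you to reject real ligands. In one sulfur insertase, single variants have about half the normal cluster absorbance as purified, but nearly all of it after reconstitution, probably through refilling, along with about two-thirds activity. Your enzyme may differ.

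Book on the assumption that a single variant won't be a negative control. Add spectra on Monday, immediately after purification and with equal air exposure, to compare with Tuesday's. Run a pilot varying enzyme amount and time, and use its scatter to choose enough replicates to resolve a 30% drop. Then reserve a second session for the three doubles and the triple, with folding checks, to see whether the loss deepens as ligands are removed.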